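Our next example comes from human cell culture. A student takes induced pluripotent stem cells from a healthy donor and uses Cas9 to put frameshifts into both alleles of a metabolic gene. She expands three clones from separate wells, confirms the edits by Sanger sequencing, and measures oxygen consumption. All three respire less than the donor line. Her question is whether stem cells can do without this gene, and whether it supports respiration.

Three matching clones feel like replication, but all three passed through the same filter. The donor's homologs differ, and a cut can leave an entire arm homozygous. If that helps a cell tolerate the knockout, she will recover it repeatedly. Neither her Sanger traces nor a normal karyotype would exclude it.

She needs whole genomes from the culture she edited, every knockout, and some single-allele and unrelated edits made with the same protocol. Wherever the starting culture is heterozygous, she calculates the fraction of reads carrying the alternate allele. Stretches where one half becomes zero or one have lost heterozygosity. Twice the local depth divided by the nuclear median tells her whether two copies remain. She then compares boundaries and retained haplotypes. Losses just as frequent in controls implicate editing, whereas a shared haplotype peculiar to knockouts hints at selection. We have little evidence on how often such selection happens, so she has to look.

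Should every knockout carry a long tract, she has shown survival only in that altered genome. Restoring the gene in each clone tests its role in respiration there. To learn whether the donor line needs it, she must switch off a covering copy in cells verified to be still heterozygous, and sequence any survivors.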